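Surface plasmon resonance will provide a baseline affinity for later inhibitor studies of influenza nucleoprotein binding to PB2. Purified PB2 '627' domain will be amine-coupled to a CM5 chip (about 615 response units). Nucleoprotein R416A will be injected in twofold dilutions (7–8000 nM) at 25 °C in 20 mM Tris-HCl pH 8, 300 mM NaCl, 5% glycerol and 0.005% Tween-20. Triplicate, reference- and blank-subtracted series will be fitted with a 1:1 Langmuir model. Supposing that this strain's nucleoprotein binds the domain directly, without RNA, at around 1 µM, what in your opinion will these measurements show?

The measurements should show reproducible, concentration-dependent binding with a fitted KD near 1 µM, giving a usable baseline for inhibitor studies.

The dilution series brackets that value well. Occupancy should be under 1% at 7 nM, about half at 1 µM and about 89% at 8 µM, so the curve will approach saturation. Dissociation will probably be fast at this affinity, in which case the steady-state 1:1 fit will be more reliable than the individual rate constants. The salt and detergent should limit nonspecific binding.

Could R416A misrepresent wild-type binding? The substitution breaks the tail-loop salt bridge between nucleoprotein subunits while leaving the body of the protein folded. It would matter if PB2 needed that residue or a surface formed only by oligomers, and nothing here suggests either. Wild-type oligomers would themselves distort the affinity through multivalent binding to the chip. The monomer is therefore the appropriate analyte for a 1:1 model, and later inhibitor runs will use the same protein. I support the design as written.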